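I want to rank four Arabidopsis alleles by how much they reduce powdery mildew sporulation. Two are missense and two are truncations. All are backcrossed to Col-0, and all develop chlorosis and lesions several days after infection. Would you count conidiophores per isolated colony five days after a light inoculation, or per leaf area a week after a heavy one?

**Best answer:** Your phenotype takes days to build, and a test that closes before an effect develops scores it as zero. Microbiologists meet this with sulfonamides, where resistant mutants of laboratory E. coli can come up so slowly that the usual two-day reading misses them.

For you, the lagging process is the death of tissue that the fungus lives on. Lightly inoculated leaves may have no lesions by day five, so strong and weak alleles could all tie with Col-0.

Go with the heavy inoculation, since late resistance of this kind probably varies with spore density. Use about 100 conidia/mm² and count conidiophores per mm² on day seven, with ten plants per allele and five random fields per leaf, keeping empty ones. These settings rest on one mutant, so check that lesions precede harvest by about three days. Keep a 1 conidium/mm² comparison for early effects.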